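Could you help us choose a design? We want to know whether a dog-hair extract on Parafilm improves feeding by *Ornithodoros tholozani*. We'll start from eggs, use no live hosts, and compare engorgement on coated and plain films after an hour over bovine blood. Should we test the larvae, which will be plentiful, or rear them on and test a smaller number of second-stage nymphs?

Your assay reads willingness from an action that also takes physical ability. If the subjects can barely perform that action, making it more inviting changes little, and both groups score near the floor.

For you, the action is feeding through film, which larvae of this tick seldom manage, probably because their size prevents attachment. Even a useful extract could look worthless, and extra larvae would not make the test a fair one. Use the nymphs.

To get those nymphs, you still need to feed the larvae, and the way to do it is to put them in the blood itself, where they survive overnight and engorge. Wait until 14–32 days after hatching, then add five to 100 µL of heparinized bovine blood, at most a week old, in a 1.5 mL tube. After a night at 35°C, give them three washes in phosphate-buffered saline and dry them on tissue. Keep each fed larva in a separate ventilated tube at 25°C and 80% relative humidity, and immerse any unfed ones again a week later.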